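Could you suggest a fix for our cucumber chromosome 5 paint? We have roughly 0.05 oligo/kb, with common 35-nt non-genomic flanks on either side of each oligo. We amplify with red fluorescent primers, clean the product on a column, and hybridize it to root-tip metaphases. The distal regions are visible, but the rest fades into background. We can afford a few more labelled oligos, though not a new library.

Spend the money on four secondaries: your two flank sequences and their two reverse complements, each carrying your red dye at both ends. Leave off the 2 nt bordering the genomic segment. Your probe puts both strands on the chromosome, giving four different docking sites, so buying only two sacrifices a theoretical 40% of the signal. Pairing among the secondaries should not erase the benefit. Denature about 1 µL of a 10 µM premix together with the probe in hybridization mix, then incubate on the denatured slide overnight at 37°C. You can skip making single strands.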